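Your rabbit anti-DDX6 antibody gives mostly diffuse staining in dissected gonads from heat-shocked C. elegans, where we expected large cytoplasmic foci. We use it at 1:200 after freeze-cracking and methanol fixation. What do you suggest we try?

First check that the foci are still present when you fix, since weak induction or recovery during dissection would both give this result. Your fixation is a standard one for these granules. I would consider the causes in this order:

1. The foci are not forming, or are dissolving. Use well-fed day-one adults grown at 20°C from hatching, since rearing at 24 to 25°C can suppress large foci in the gonad core while oocytes still form them. Float sealed plates in a water bath at 32 to 34°C for two to three hours. Dissect small batches and aim to freeze within five to ten minutes of removal.
2. The antibody recognises the worm protein poorly. The DDX6 orthologue is CGH-1, and reactivity with mammalian DDX6 does not guarantee binding. Compare the immunogen region with CGH-1, and stain cgh-1(RNAi) gonads at the same exposure. Signal that persists after effective knockdown is nonspecific and calls for a different antibody.
3. Background is masking the foci. Try 1:200, 1:500 and 1:1,000 overnight at 4°C, after an hour in 5% serum from the secondary's host species. Wash three times for ten minutes in PBS with 0.1% Tween 20, and include a secondary-only slide. Use confocal sections if possible.
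4. The foci are poorly preserved. Follow five minutes in methanol at −20°C with 15 to 20 minutes in 3 to 4% formaldehyde, and never let the tissue dry.

The quickest way to separate these is to stain heated and unheated gonads together, with a P granule co-stain such as mouse anti-PGL-1. Unstressed CGH-1 appears in perinuclear P granules and small cytoplasmic puncta over a substantial diffuse pool. If you see that pattern, check the rearing temperature, then work on the heat shock and timing. If PGL-1 is crisp but DDX6 is featureless, suspect the antibody or its dilution. If both look poor, change the fixation.

Should titration fail, switch to an antibody raised against worm CGH-1 or a tagged CGH-1 strain, which also lets you confirm induction in live animals.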